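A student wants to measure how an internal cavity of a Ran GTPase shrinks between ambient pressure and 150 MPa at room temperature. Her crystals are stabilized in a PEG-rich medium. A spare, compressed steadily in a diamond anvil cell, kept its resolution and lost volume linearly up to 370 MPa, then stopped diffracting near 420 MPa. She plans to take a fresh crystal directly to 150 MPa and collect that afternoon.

**Question 1. When can steady compression cost an experimenter a structure?**

It can do so when the target lies beyond a conformational transition at which diffraction collapses, probably because molecules in different conformations disrupt the lattice. In that circumstance, it is worth holding a fresh crystal overnight at about two-thirds of the collapse pressure before continuing upward.

**Question 2. Does that concern apply to her measurement?**

It does not. Her target of 150 MPa sits far inside the range where the spare diffracted well and shrank linearly. Whatever happens near 420 MPa, her crystal will never encounter it. An overnight pause would spend beamtime without protecting anything, so her afternoon plan is sound.

**Question 3. How should she obtain and interpret the data?**

She should compress to 150 MPa, let the pressure and cell dimensions stabilize, and collect. The cell volume should fall on the line she already has. She should then calculate cavity volumes with identical settings for this structure and an ambient one in the same medium, because concentrated PEG can itself alter loops.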